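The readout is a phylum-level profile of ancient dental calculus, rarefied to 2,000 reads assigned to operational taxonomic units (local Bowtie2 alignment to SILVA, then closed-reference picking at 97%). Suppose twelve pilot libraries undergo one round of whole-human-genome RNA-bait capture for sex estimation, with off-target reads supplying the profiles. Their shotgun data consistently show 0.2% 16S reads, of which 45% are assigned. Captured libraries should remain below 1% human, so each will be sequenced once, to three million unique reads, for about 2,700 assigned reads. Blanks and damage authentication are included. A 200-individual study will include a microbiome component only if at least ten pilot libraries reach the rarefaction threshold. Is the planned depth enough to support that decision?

Your arithmetic holds for shotgun libraries: three million reads at 0.2% gives 6,000 candidate 16S reads, and 45% of those gives 2,700. Counting unique reads deals with duplication, human reads below 1% take negligible space, and counting noise is only about 50 reads. However, a 26% fall in assigned yield would put a library below threshold, so it matters whether those rates survive capture.

The off-target reads are molecules that stayed with the baits and beads through washing, and they need not be a random sample. Whole-genome baits can include nuclear and mitochondrial ribosomal sequences that resemble conserved parts of bacterial 16S. They can also retain other microbial fragments through partial matches, while washing and reamplification shift length and GC content. A low human percentage excludes none of this.

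Next, local alignment can call a read 16S from a short matching stretch, whereas closed-reference picking requires 97% identity over essentially the whole read. Capture could therefore raise the apparent 16S count while lowering the fraction assigned. Extra unassignable reads would not themselves cost you much, and true 16S enrichment could help. But if other preferentially retained fragments displace assignable ones, the yield falls. Your shotgun data cannot tell you the net effect, and blanks and damage patterns do not measure it.

Because all twelve libraries undergo the same capture, a modest shared loss could push three or more below 2,000. You would then drop the microbiome component over a shortfall that more sequencing might have fixed.

I would therefore not treat three million reads as sufficient for a final decision. Use that run to measure assigned reads per million in each captured library, then top up any that fall short before applying your ten-of-twelve rule. Also compare the profiles with your existing shotgun data, since reaching the threshold is useful only if capture preserves the phylum proportions.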